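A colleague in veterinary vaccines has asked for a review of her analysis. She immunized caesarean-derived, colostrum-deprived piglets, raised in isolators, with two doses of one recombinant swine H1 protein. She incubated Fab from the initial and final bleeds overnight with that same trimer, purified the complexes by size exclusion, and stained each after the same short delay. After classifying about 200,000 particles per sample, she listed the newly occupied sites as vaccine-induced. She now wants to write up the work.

Her design is sound, and she can go ahead.

The question to ask of any map made on a single antigen is whether something related primed the subjects earlier. In farm sows with past influenza infections, for example, vaccination could recall antibodies that favor an old field strain. Their Fabs might slip off the vaccine trimer before staining. Finding those sites would call for mapping both bleeds separately on the herd's earlier strains as well.

These piglets have no such history. Isolator rearing excluded earlier infection, and withholding colostrum excluded maternal antibodies. Their first hemagglutinin was the vaccine protein, which is also the one on the grids. Historical trimers would consume microscope time without representing anything the animals had encountered.

Her baseline comparison, matched delays and particle numbers are all appropriate, so the newly occupied sites can be attributed to vaccination. The manuscript needs only the ordinary qualifications. Occupancy reflects both binding strength and antibody amount, and a site lacking density may have antibodies below the detection limit.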